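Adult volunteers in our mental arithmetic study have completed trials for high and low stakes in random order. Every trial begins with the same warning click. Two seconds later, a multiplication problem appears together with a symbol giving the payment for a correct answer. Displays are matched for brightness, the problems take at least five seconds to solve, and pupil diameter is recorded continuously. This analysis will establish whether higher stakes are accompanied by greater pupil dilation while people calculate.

Such traces arise because mental work widens the pupil after a short delay, and continued work keeps it wide. The delay causes trouble when stakes are announced in advance and the question concerns last-moment preparation. Size may then hardly differ by target onset, and the slope from about −700 to +300 ms is the better index.

In our design, the stakes first appear with the problem. Any preparation after the click is therefore unrelated to payment, and the calculation lasts long enough for a size difference to develop. We will accordingly analyse baseline-corrected mean diameter.

After removing blink artefacts, we will subtract the mean of the 500 ms preceding the problem from the mean between 1.5 and 4.5 seconds after its onset. These values will be averaged by participant and stake, then compared with a paired t test and a confidence interval. The interval will be fixed before conditions are compared. We will report accuracy and solution times alongside the pupil result, acknowledging that greater dilation may reflect arousal about payment as well as effort.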